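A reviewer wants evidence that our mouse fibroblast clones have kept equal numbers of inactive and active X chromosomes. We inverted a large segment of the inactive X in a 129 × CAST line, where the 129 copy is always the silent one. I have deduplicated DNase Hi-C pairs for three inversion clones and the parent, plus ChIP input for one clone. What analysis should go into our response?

Base your answer on interchromosomal (trans) pairs alone. Including intrachromosomal (cis) pairs can inflate a refolded inactive X by something like a fifth, which would resemble a gain in part of the culture. The parent may have less inflation, so a clone-to-parent ratio does not reliably remove it. Autosomal scaling cannot fix an X-specific effect either.

For each library, select trans pairs with MAPQ ≥ 30 on both sides and remove those joining the X homologs. Call each end's allele from its own SNPs. After excluding autosomes with clearly aberrant allele ratios, report this quantity:

Inactive/active = (129 X ends / CAST X ends) / (129 autosomal ends / CAST autosomal ends).

Plot it beside the individual autosomes, equally normalized, so the reviewer can see whether any departure from 1 exceeds ordinary scatter. Show the all-pair and cis versions as diagnostics, since an excess seen only there suggests a contact artifact.

Trans counting has had little validation, so add the allele ratio from your ChIP input. If the reviewer wants exactly one copy of each demonstrated, include X-paint FISH.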